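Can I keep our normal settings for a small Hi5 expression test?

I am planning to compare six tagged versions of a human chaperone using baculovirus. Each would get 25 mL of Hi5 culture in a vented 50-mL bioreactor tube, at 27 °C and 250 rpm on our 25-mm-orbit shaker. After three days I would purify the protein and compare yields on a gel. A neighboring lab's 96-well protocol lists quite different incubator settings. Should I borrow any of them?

Your own settings are right for your tubes, so there is no need to borrow theirs.

The biggest difference you are likely to see in that protocol is the shaking speed. In 2-mL, 96-well plates with round wells and U-bottoms, Hi5 cells and swollen, infected Sf9 can sink when a 3-mm-orbit shaker runs below 1,200 rpm. People who choose a mild setting for those plates risk poor Hi5 growth and Sf9 results that do not repeat. That is why plate work should start at 1,200 rpm and stay there through infection.

You, however, will have 25 mL in a 50-mL bioreactor tube on a 25-mm orbit. Liquid moves very differently in a wide tube on a large orbit than in a narrow well, so the rpm figure does not carry over. Hi5 expression cultures do well at 250 rpm in exactly the arrangement you describe.

Infect the six tubes, shake them at 250 rpm and 27 °C, and harvest on day three as planned.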